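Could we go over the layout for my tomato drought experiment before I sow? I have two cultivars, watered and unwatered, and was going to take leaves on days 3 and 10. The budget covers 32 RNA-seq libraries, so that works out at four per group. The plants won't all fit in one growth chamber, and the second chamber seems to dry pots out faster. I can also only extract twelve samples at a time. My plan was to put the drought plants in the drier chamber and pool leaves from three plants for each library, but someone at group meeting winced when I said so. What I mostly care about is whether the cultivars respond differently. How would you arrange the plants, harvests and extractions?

Put both treatments and both cultivars in each chamber. The wince was probably because your plan makes drought inseparable from chamber.

1. Set up four blocks, two per chamber, each containing all eight combinations of cultivar, watering and day in random positions. Sow about 25% extra and select uniform plants.
2. Use one plant per library and separate plants for each day, since leaf removal triggers wound responses. Pooling three reduces noise if you have room for 96 plants, but pool within blocks and count each pool as one replicate.
3. Weigh pots daily and water to targets, say 80 to 90% of pot capacity for controls and a matched decline to 35 to 40% for drought. This evens out the chambers and stops the thirstier cultivar suffering a harsher drought.
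4. Harvest the youngest fully expanded leaf into liquid nitrogen, block by block, at the same hour on both days. Measure relative water content on a neighbouring leaflet.
5. Extract one complete block per batch, giving four runs of eight, then prepare and sequence all libraries together.
6. Fit block plus the full cultivar, treatment and day factorial. Block absorbs chamber and extraction batch, and the cultivar by treatment interaction answers your question.

Four replicates will mainly detect large interactions. If the early response is secondary, take only day 10 with eight per group.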